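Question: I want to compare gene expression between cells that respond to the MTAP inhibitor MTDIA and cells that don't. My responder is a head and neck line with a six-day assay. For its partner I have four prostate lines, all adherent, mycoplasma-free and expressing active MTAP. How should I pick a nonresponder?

Best answer: Most people would worry about picking an MTAP-deleted line, but yours all have the enzyme.

The harder issue is that you must establish a negative, and your only schedule comes from a quick positive. Anything slow passes for inert if you stop watching early. Some ceramic bone scaffolds look harmless to red blood cells after an hour, yet burst many within a day. Reuse your six-day assay and you might end up comparing two sensitive lines, attributing their differences to resistance.

Prostate lines that ignore MTAP inhibition at six days, even beside a working control, can reach nanomolar IC50s by day 12. Raising MTAP may protect them initially. Cross a wide dose series, starting near 1 nM, with 0, 10 and 20 µM methylthioadenosine (MTA), including MTA-only controls. Refresh every 48 hours, and count and replate every four days. Choose a line that stays flat for at least twelve days, including with 20 µM MTA.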